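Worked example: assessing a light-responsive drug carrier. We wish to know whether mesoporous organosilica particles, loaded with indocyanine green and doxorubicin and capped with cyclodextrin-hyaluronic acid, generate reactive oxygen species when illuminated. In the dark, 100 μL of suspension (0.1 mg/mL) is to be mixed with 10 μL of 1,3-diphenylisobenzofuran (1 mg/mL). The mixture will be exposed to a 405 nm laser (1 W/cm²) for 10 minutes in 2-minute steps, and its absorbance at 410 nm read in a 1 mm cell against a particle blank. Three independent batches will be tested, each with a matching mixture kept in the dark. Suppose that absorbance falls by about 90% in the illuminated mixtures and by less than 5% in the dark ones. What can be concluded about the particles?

Let's ask which component absorbs the laser light. We read diphenylisobenzofuran, or DPBF, at 410 nm because that is near its absorption maximum, and we are illuminating it at 405 nm. Indocyanine green absorbs mainly near 780 nm and only weakly here. So we are chiefly exciting the probe, which bleaches readily in aerated solution, partly by sensitising singlet oxygen and then reacting with it.

Is that enough to explain a 90% loss? We have 10 µg of DPBF, about 37 nmol, giving a rough absorbance of 0.7 across 1 mm. At 1 W/cm² for ten minutes, we deliver about 2 mmol of photons per square centimetre. Even a spot of 0.1 cm² supplies roughly five thousand photons per probe molecule. A bleaching yield of the order of 0.1% could therefore consume most of it, and DPBF is light-sensitive enough to fade under room lighting. Direct bleaching could easily produce the whole signal.

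Our controls cannot detect this. The dark mixtures show that the probe is not appreciably lost through adsorption, precipitation or dark reaction. The particle blank corrects for background absorbance and scattering. Neither tells us what the laser does to DPBF alone. The particles may contribute some reactive oxygen, but we would expect much the same fall without them.

We therefore cannot conclude that the particles generate reactive oxygen species, and the likeliest main cause is direct photobleaching of the probe. We should illuminate DPBF alone in the same solvent and geometry, expecting rapid loss. Then we should repeat the assay at about 808 nm, where indocyanine green absorbs and DPBF does not, including probe-only and dye-free particle controls and a temperature-matched dark sample, since the dye also produces heat. Extra bleaching that depends on the loaded dye and is suppressed by azide would support singlet oxygen production by the carrier.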